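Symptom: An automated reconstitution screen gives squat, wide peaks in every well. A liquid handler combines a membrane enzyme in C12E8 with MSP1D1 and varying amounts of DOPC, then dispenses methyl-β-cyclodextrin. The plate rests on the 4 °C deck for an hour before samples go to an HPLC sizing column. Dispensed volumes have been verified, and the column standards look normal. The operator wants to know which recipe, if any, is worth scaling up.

A quick reading would reject all the recipes, or declare the enzyme unsuitable for Nanodiscs, when the wells share a more likely fault: the chilled deck. Although DOPC is liquid at 4 °C, cyclodextrin makes fewer and more irregular discs at that temperature. The probable reason is that detergent vanishes before the lipid can redistribute. Extending the hold is not a dependable fix, so repeat the screen with a heated position.

1. Total the detergent in each well, including what arrives with the lipid. Multiply percent C12E8 (w/v) by 18.6 to obtain mM. Remember that spin concentrators concentrate this detergent too.
2. Prepare 100 µl wells in buffer without glycerol. Use about eight scaffolds per enzyme, approaching sixteen at 0.5–1% detergent. Begin the lipid series at zero, since the enzyme may bring enough of its own.
3. Transfer the plate to a 30 °C block for 5 minutes. Verify the liquid temperature in a spare well, because the contents must be warm when detergent capture begins.
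4. Dispense equimolar cyclodextrin in one stroke and mix each well immediately. A well at 0.2% C12E8 needs 3.7 µl of 100 mM stock. Avoid a surplus, which can extract lipid.
5. Leave each well at 30 °C for 10 minutes, then return the plate to the cold deck.
6. Move the samples to suitable tubes and spin for 20 minutes at 100,000 × g and 4 °C. Run the column cold with no detergent.
7. Rank wells by peak height and width at 280 nm, since scaffold fluorescence shifts with temperature and detergent. Confirm that enzyme and scaffold emerge together before empty discs.
8. Redissolve the best sample with detergent and substrate, and check turnover per enzyme against the input.

How much cold harms protein-loaded discs has not been established. Keep one matched cold sample to test the diagnosis, and if warming costs activity, find the coolest setting that gives both a narrow peak and working enzyme.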